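A peptide tag is supposed to show where a protein goes. Among small secreted fungal proteins, however, the same tag can spare one and inactivate its close counterpart, for unknown reasons. The inactive fusion still arrives in the correct compartment, so its appearance gives no warning.

Position can matter too. The protein Tau binds cells when a bulky labelling enzyme is attached to its C-terminus, but can fail with the enzyme at the other end, probably because a binding region is masked. In both cases, only a functional comparison shows which labelled version is usable.

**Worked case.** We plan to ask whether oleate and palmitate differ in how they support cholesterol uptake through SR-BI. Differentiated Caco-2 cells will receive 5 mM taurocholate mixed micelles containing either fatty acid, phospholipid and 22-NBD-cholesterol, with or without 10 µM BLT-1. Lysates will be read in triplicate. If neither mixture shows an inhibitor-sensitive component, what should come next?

The whole comparison rests on one modified molecule, and a modification can change how something works without stopping its arrival. Like the fungal fusion, NBD-cholesterol reaches its destination. Like the badly tagged Tau, it can make a receptor seem absent, although here the probable reason is passive entry. We could wrongly decide that neither fat supports SR-BI activity.

The next step is another tracer, since replication cannot restore an effect that NBD conceals. In micelle-fed Caco-2 cells, BLT-1 leaves NBD near its vehicle value but removes over 60% of 21-methylpyrenyl-cholesterol uptake. That preference is empirical, as pyrene is bulky too.

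Laboratories do not all agree, so test both probes at 5 µM for three hours. Raising taurocholate from 2 to 5 mM should increase pyrene uptake more than tenfold and NBD only slightly. Because high-dose ezetimibe can reduce NBD uptake, check that drug and transporter knockdown before assuming passivity. Finally, pilot BLT-1 with both probes, and compare the fats using the responsive one.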